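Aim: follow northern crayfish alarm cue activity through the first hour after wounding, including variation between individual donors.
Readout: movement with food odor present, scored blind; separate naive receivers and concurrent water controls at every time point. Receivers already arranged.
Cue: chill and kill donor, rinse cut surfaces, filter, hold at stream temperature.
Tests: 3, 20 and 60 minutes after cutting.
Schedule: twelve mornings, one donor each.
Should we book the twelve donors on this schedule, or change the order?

Within a morning, 3 minutes has to come before 20 and 60, because you are following one preparation as it ages. That could confuse cue age with a drift in crayfish activity, but the concurrent water controls track such drift. Separate naive receivers rule out habituation, blind scoring protects the readout, and holding the cue at stream temperature keeps its decay relevant. I see no reason to shuffle the time points.

Across mornings, though, each donor comes with a day of its own. For the average time course that is fine, since you get twelve independent preparations. But you also want variation between donors. Suppose Tuesday's cue still suppresses movement at 60 minutes and Wednesday's has faded by 20. The donors might differ, or Tuesday's receivers might have been more sensitive, or that day's water might have degraded the cue more slowly.

The water controls only partly help here. They show how much animals move with food odor on each morning, so they account for a shifting baseline. Because they contain no alarm cue, they cannot show how strongly animals would respond to one that day or how quickly it would break down. More receivers per donor would sharpen each estimate without separating these explanations. Day effects may turn out to be small, but this schedule gives you no way to tell, and a frozen reference cue would bring its own uncertainty about stability.

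Donors tested on the same morning share those conditions, so differences between them are much more readily attributed to the individuals and their preparations. Pairing them uses the same total number of donors and receivers, at the cost of busier sessions. Six pairs will give only a rough estimate of donor variation, but it will be one you can distinguish from variation between days.

Book the twelve donors as two per morning over six mornings, staggering the cuts so each keeps its 3, 20 and 60 minute tests and concurrent controls, and treat morning as a block in the analysis.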